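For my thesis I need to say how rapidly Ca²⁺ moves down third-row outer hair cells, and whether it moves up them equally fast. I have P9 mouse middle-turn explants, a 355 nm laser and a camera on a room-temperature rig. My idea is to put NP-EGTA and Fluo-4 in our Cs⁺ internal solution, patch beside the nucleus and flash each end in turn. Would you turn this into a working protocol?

Change the loading first. In these cells, apex-to-base spread is about three times slower after whole-cell loading than in intact cells loaded with AM esters, so you cannot safely present a patched speed as the cell's own. Basally patched cells also show faster spread toward the apex, whereas intact cells show little difference, although that directional comparison rests on few cells.

Dilute 4 mM DMSO stocks of NP-EGTA AM and Fluo-4 AM freshly to 20 µM in DMEM containing 250 µM sulfinpyrazone. Give the explants 40 min at 37°C and three L-15 rinses. Image immediately at 22–24°C with 470/40 nm excitation and 525/50 nm emission, skipping swollen or blebbing cells. Flash either pole for 5–150 ms with a spot about 5 µm wide, and map ΔF/F₀ against axial position and time.

The large intact-cell responses probably saturate Fluo-4, which could exaggerate speed and mask asymmetry. If they plateau, weaken the flash until they clearly shrink, and report speed against amplitude if it shifts. Use these unpatched cells for both speeds in your thesis.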